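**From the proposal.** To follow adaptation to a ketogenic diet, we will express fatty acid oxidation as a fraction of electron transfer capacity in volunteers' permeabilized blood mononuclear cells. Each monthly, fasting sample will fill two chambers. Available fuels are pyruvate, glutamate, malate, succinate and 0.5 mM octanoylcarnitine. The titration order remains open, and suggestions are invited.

**Colleague's comment.** Take care over how you obtain the denominator. When a part and a whole are measured in succession, the reagent used for the part is still there for the whole. Should it depress the total, the fraction grows without any gain in the activity of interest.

Your numerator needs octanoylcarnitine, but this concentration can lower respiration when added to uncoupled mononuclear cells. The observations are few and unexplained. A capacity read after such an addition would tend to exaggerate reliance on fat, and we cannot assume that the error stays constant through the diet.

Please divide the work between the chambers. In the first, obtain the denominator with pyruvate, malate, glutamate, succinate and titrated uncoupler, omitting octanoylcarnitine. In the second, keep the cells coupled and add ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. The numerator is the flux after cytochrome c minus the low-malate flux. You may go on to add the other fuels and uncouple this chamber too, but check its rate against the first before calling it maximal.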